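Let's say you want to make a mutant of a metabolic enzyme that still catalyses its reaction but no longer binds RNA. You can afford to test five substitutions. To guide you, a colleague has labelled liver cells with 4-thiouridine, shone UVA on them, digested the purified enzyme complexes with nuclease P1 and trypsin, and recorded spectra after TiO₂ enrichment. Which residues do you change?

Most people would search for the nucleotide with one phosphate, +306.0253 daltons, because that is what P1 leaves, and mutate the top hits. But your best candidates might never appear. The leading adduct can have two phosphates, so search +385.9916 as well before ordering primers. Could that second phosphate be on the protein? Ask lambda phosphatase, which strips proteins and mostly leaves nucleotides alone. If ordinary phosphopeptides fade and this adduct stays, that points to the nucleotide. We don't know how widely it dominates, so count it yourself, then choose residues that fragment ions pin down.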